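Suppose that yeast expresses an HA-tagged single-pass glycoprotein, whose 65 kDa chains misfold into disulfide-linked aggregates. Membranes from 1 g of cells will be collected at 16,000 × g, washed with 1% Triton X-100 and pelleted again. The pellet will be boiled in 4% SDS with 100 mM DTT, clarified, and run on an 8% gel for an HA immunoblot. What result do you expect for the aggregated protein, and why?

Model answer: Here a misfolded protein is deprived of its membrane before extraction. Such treatment can drive aggregates into bigger masses, probably by letting uncovered anchors associate. With yeast membranes washed in Triton, those masses can withstand urea/thiourea/CHAPS/DTT, so the target is lost on clarification.

The loss, however, depends on an extractant too weak to dissolve the enlarged material. This pellet goes into hot SDS with reductant, which dissolves even Triton-enlarged aggregates. DTT breaks the disulfides between chains, while SDS coats and separates their hydrophobic regions.

The protein should therefore stay in the clarified supernatant and run mainly as a monomer near 65 kDa, perhaps broadened by its glycans. The Triton wash can stay, and the sample can be boiled and loaded as described.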